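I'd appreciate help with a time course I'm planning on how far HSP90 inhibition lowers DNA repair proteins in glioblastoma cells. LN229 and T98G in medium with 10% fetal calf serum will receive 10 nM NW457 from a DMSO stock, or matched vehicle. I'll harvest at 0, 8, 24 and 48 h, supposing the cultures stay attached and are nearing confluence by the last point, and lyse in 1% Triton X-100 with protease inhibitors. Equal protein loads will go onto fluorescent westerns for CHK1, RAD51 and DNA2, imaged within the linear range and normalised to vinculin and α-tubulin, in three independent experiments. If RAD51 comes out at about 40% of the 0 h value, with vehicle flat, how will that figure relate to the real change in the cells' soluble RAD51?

Let's imagine the 40% turned out to be misleading despite steady loading controls and a flat vehicle series, and ask where that could have happened.

One candidate is cell death, since dying cells degrade proteins and equal loading hides a loss of cells. To produce a 60% fall that way, more than half of our lysate would have to come from cells that had lost their RAD51 while keeping vinculin and tubulin. That is hard to square with attached cultures approaching confluence at 48 h. A small dying fraction is possible, but it would move the figure only slightly.

Next we look at the pellet we discard. Triton leaves some chromatin-bound or aggregated RAD51 behind, so redistribution could look like destruction, and neither loading control would reveal it. This could matter for a claim about total RAD51. We are asking about the soluble pool, though, and protein leaving that pool is a real decrease in it.

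Finally, RAD51 is most abundant in S and G2, so crowding or drug-induced arrest could lower it. The flat vehicle series argues against crowding and medium exhaustion. A cell-cycle shift caused by the drug could contribute, but it would help explain the decrease without making the measurement wrong. With linear detection and two loading controls that agree, we have little room for a normalisation error approaching 2.5-fold.

So we should read the result at face value: soluble RAD51, relative to cellular protein, has fallen to about 40% of its starting level, give or take roughly ten percentage points for ordinary western precision. We can report an approximately 60% reduction caused by NW457 in that line at that time. Attributing all of it to degradation after loss of chaperoning would be a separate claim, but the time course as planned answers your question.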